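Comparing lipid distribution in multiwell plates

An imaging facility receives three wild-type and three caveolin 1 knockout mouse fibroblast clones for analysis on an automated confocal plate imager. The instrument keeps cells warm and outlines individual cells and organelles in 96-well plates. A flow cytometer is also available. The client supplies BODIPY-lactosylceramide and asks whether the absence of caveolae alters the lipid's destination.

The labeling schedule matters more than the number of cells imaged. Short incubations suit automation, but caveolae internalize slowly and probably carry little of the early signal. Both genotypes can look normal at 15 minutes, with missorting appearing only after prolonged lipid excess. A longer chase after cold labeling supplies no further lipid and is not a proven substitute.

1. Assign every clone to loading wells, cold-binding wells, and 15-minute uptake wells. Use a separate plate for cold steps.
2. Give the loading wells 5 µM albumin-complexed probe for 3 hours at 37 °C, without removing it.
3. Wash and chase for 1 hour at 37 °C. Add 20 nM LysoTracker Deep Red toward the end, and image live, staggering wells to keep timing equal.
4. Subtract background and divide BODIPY intensity in the LysoTracker mask by whole-cell intensity. Estimate chance overlap by shifting one channel more than a punctum's width.
5. Measure total retained probe in duplicate wells by flow cytometry.
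6. Confirm that the genotypes match in both brief controls. Loaded knockouts should retain more lipid, show lysosomal puncta, and largely lose the perinuclear pool. Calling that pool Golgi requires a marker.
7. Exclude a dye artifact by loading 5 µM unlabeled GM1 with 0.2% albumin for 3 hours and seeking inclusions with 0.5 µM Nile red or electron microscopy.
8. Assess probe metabolism by thin-layer chromatography and lysosomal function with a cathepsin substrate. Both should be similar across genotypes if missorting is responsible.

The supporting evidence is largely qualitative, and other laboratories report mixed findings. Check reproducibility across clones and, ideally, reversal when caveolin 1 is restored. The minimum effective exposure is unknown, and the separate roles of dose and time are unresolved. The assay does not measure initial uptake rates or establish what happens at normal lipid loads or in animals.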